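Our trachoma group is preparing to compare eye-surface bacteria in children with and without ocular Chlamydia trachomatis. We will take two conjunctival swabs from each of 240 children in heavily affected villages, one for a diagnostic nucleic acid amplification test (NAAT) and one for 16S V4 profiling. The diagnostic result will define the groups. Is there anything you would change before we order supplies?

Order a third swab per child and freeze it, so that you can investigate chlamydial reads in your controls.

In young, high-risk women tested with Aptima Combo 2, vaginal V4 reads can reveal chlamydial DNA that the NAAT missed. That knowledge comes from a few genital cases, so in eyes treat such reads as leads to confirm. Deleting them as cross-talk between libraries risks leaving positive children among your controls.

1. Classify variants with a reference that resolves C. trachomatis, such as RDP trainset 18.
2. Before filtering rare taxa, list the NAAT-negative children with chlamydial reads.
3. Extract their frozen swabs alongside extraction blanks.
4. Run chlamydial qPCR in triplicate, ideally against a non-16S target.

Library cross-talk cannot reach a swab in the freezer. If the reads are real, expect reproducible amplification with clean blanks, whereas positive blanks indicate contamination.

Keep NAAT-positive children positive even without reads, leave unconfirmed children negative with a flag, and move each confirmed child into the positive group before comparing communities.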